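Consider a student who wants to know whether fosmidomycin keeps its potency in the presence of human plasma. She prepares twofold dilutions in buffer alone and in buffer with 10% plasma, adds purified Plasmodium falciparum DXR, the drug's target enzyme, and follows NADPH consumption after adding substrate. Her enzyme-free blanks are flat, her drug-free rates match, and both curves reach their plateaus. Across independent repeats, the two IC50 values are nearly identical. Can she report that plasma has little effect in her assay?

There are no living parasites in these wells, and that decides how we read the result.

Recall when plasma does cause trouble. A blood-stage parasite whose isoprenoid synthesis is blocked can take up external prenols, phosphorylate them and continue prenylating its proteins. Even 10% plasma supplies enough lipid, probably geranylgeraniol, that removing it lowers the fosmidomycin IC50 roughly threefold. In a growth assay, we would therefore pair whole and delipidated plasma from each donor. We would also remember that neither delipidated plasma nor lipid-rich albumin medium eliminates salvage.

But that protection works by letting a cell get around the blocked enzyme. Our student measures the enzyme itself, and her wells contain no parasite machinery to use prenols. She has no need to extract her plasma.

She should fit both curves as usual, divide the plasma IC50 by the buffer IC50, and report the ratio with its confidence interval. A value near one is reasonable for a drug that barely binds plasma proteins. Her conclusion about enzyme inhibition stands.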